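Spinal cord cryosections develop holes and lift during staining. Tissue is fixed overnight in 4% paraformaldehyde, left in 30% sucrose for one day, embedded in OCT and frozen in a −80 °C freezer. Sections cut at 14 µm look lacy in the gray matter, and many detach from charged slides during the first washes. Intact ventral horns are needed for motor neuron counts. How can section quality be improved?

The lacy gray matter is most likely ice crystal damage from slow freezing, possibly worsened by incomplete cryoprotection. Move cords through 15% then 30% sucrose at 4 °C until they sink, usually two to three days altogether. Blot, equilibrate in OCT for 30 minutes, and freeze in isopentane cooled on dry ice to about −50 °C.

Lifting usually reflects insufficient drying. Cut at about −20 °C onto fresh charged slides, dry for one to two hours at room temperature, and wash gently with slides flat. If it persists, use gelatin-coated slides or stain 30 to 40 µm sections free-floating.

Trial one spare cord first, inspecting a section straight after cutting. Refreezing won't repair existing holes, so avoid counting from blocks with damaged ventral horns.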